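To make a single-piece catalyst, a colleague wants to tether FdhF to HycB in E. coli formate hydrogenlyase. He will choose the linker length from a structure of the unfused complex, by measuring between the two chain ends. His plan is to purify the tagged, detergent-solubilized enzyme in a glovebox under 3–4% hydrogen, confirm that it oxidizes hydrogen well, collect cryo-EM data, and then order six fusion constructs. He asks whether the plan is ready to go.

The linker design depends on seeing FdhF in place, and this preparation will not show it. The complex comes out of anaerobic purification under hydrogen with essentially no FdhF attached. It still oxidizes hydrogen very well, so it would pass his check and yield a map with only one of the two partners.

He should purify the structural sample in air, where enough FdhF stays bound to resolve its contacts with HycB and HycF. From gel filtration he wants the earlier main peak, with an 80 kDa band that travels alongside the Hyc subunits and is identified as FdhF by mass spectrometry. Occupancy will be partial, so he must build the model from particles that carry it.

This sample will have an impaired [NiFe] site, more membrane-arm loss and around 20-fold less hydrogen uptake. It is therefore a poor benchmark for his catalysts, whose hydrogenase activity should be measured on anaerobic preparations.

I would hold the construct order until he has an air-purified structure, and record that the linker lengths derive from the air-exposed complex.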